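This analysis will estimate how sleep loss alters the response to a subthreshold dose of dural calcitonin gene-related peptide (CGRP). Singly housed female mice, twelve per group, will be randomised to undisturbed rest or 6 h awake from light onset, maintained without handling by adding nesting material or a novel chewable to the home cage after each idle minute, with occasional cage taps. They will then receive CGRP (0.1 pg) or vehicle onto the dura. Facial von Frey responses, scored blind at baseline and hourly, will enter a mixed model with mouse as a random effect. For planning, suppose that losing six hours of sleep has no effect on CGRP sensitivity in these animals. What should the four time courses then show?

If I imagine this study wrongly concluding that sleep loss sensitises mice to CGRP, I need something that accompanies the enforced waking and shows itself only when CGRP is given. Anything that lowers thresholds by itself would appear in the sleep-deprived vehicle group. Hidden priming by stress would escape that control, and stress can make a normally ineffective migraine trigger effective.

How much stress would that take? Priming is usually produced with something substantial, such as hours of restraint repeated over days. These mice stay in their home cages, are never handled to keep them awake, and spend one session exploring, nesting and chewing. The taps are mildly aversive, and more prompting will be needed towards the sixth hour, but the procedure avoids confinement, water and forced movement. Single housing, injection and testing are common to all groups. I can't exclude a small stress response, but I doubt it would make an ineffective dose produce hours of allodynia.

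I also wonder about the chewables, since jaw activity and facial touch both feed the trigeminal system. However, voluntary gnawing is ordinary mouse behaviour and is unlikely to cause the tissue injury or sustained nociceptive input needed to sensitise it. Rebound drowsiness could instead blunt withdrawals, but it should affect both deprived groups similarly and matter little if the mice are awake when tested.

So, on the stated supposition, I expect four roughly flat, overlapping time courses near baseline. There may be a small, brief dip in threshold after the dural injection, shared by all groups. CGRP at 0.1 pg should track vehicle in both rested and deprived mice, and the sleep-by-CGRP interaction, including its change over time, should be near zero. A sustained fall confined to the deprived CGRP group is not something I would expect this waking procedure to produce by itself.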